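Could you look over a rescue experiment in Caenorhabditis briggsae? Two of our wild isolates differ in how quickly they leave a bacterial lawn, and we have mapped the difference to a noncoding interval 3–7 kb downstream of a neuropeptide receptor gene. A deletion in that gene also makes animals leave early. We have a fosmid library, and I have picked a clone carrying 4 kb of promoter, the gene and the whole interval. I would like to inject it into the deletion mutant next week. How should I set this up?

Make your first injection a mixture of overlapping fosmids that extends far beyond the gene on both sides. Your interval suggests regulation at a distance, but it marks only where the isolates differ in a way that matters. Essential elements that they share are invisible to mapping and could lie tens of kilobases away, including upstream. Your clone could contain the whole interval and still fail.

1. Confirm the gene with an independent allele and a complementation test, so that you can interpret a failed rescue.
2. Choose clones that together supply roughly 25–40 kb on each side. This will take two or three fosmids, which must overlap so that they can recombine within the array. Keep the upstream flank long, and if the interval lies within a neighboring gene, include that gene whole.
3. Inject the mixture with each fosmid at about 10 ng/µL, plus a fluorescent marker.
4. In parallel, inject each fosmid alone, a compact genomic construct and the marker alone. Marker transgenes can themselves shift behavior.
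5. Score at least three independent lines per mixture, with at least three assays each. Score lawn leaving separately from any other defect, because rescue in one tissue does not establish correct expression elsewhere.
6. If only the combination rescues, trim each end to find what is required. Also test a version with the receptor gene disrupted, since the span will carry other genes.
7. If nothing rescues, widen the span or try an array with complex genomic carrier DNA before rejecting the gene.

The suggested distances come from one C. elegans locus and are not known to be minimal. Trimming will tell you whether your gene needs both flanks. Even a clean rescue will not prove that distant enhancers exist, because the extra DNA may simply prevent silencing.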